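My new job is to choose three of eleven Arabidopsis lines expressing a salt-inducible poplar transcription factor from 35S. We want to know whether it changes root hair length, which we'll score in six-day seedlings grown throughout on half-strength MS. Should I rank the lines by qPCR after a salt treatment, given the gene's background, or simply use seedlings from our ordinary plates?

Picking overexpressers of a stress gene recalls a known difficulty: a 35S transcript that is plentiful in untreated plants can dwindle on salt, concealing a tolerance effect. But that misleads only when the phenotype is scored under the stress.

Our root hairs will develop and be measured on unsupplemented medium. The gene's inducibility in poplar doesn't change that, and a salt ranking would describe conditions that these seedlings never experience.

So the ordinary plates are the right source. I'll collect three pools of six-day roots per line, include wild type, normalise to our usual references, and keep the three strongest expressers.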